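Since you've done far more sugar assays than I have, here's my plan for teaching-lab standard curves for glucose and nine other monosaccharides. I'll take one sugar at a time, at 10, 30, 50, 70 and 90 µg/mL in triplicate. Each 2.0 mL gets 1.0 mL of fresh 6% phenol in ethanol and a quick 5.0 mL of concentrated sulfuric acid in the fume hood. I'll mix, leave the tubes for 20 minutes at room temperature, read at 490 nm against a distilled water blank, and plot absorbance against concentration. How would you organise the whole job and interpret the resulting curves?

The phenol–sulfuric acid method relies on sugars dehydrating to furfural derivatives, driven by the heat released when acid meets water. Ordinary hexoses, pentoses, deoxy sugars and uronic acids all do this, and 2.0 mL of aqueous sample with rapidly added acid supplies the heat. Amino sugars would give little colour, but that matters only if they are among the nine. The usual phenol reagent is aqueous, so ethanol may shift the colour yield somewhat, but it is present in every standard. It can boil on acid addition, making wide, heat-resistant tubes and a lowered sash sensible.

Timing would matter if colour changed appreciably while a series was being read. Most develops in the first hot minutes, and the product is ordinarily stable for hours. A few minutes' variation around the 20-minute mark should therefore contribute less error than differences in acid delivery and mixing. Rereading the first tube at the end is an adequate check.

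The job comprises 150 tubes, requiring 150 mL of phenol reagent and 750 mL of acid before extras. For each sugar, diluting 1, 3, 5, 7 and 9 mL of a 100 µg/mL stock to 10 mL provides enough for triplicates. Each batch of fifteen should receive acid at a steady pace and be read in the same order, with a reagent blank and a 50 µg/mL glucose tube to link batches.

The plan should give approximately straight, rising curves with different slopes. Each should be fitted with an intercept, since zeroing on water leaves a little reagent background, and the strongest responders checked for flattening at the top. Slope differences reflect both colour yield and peak position, with hexoses peaking near 490 nm and pentoses and uronic acids nearer 480 nm. Dividing each slope by the glucose slope gives its response factor under these conditions and shows students why a glucose curve yields only glucose equivalents for other sugars.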